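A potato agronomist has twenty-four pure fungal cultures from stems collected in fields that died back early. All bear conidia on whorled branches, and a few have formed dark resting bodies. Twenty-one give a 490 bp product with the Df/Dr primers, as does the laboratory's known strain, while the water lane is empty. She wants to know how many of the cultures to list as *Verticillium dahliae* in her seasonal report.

Sequence ITS with ITS1/ITS4 from every culture to be named, however clean its band. The need follows from how these cultures were selected.

Sampling potato admits both *V. dahliae* and *Gibellulopsis nigrescens*, because both live there. Choosing by appearance keeps both, because they look alike and can lose their distinguishing resting structures. Df/Dr can then amplify both, along with *V. isaacii* and *V. longisporum* A1/D1. The wrong fungus can therefore pass all three filters.

What separates the two genera is the order of bases. Align the reads with authenticated references for the ten *Verticillium* species and *G. nigrescens*, trim to equal length, and build a bootstrapped tree rooted on *Gibellulopsis*.

One ambiguity survives, since *V. longisporum* A1/D3 carries *V. dahliae*-type ITS. Run A1f/A1r, which gives 310 bp from that hybrid. Count cultures that group with *V. dahliae* and are A1-negative beside a working positive control.

Evidence on how often Df/Dr cross-reacts is thin. Running known *G. nigrescens* DNA will show whether it does so under her conditions.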